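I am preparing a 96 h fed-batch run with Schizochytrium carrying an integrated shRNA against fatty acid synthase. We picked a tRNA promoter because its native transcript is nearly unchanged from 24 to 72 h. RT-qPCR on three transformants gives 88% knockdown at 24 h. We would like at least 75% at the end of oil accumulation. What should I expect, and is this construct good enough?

Most people would start by assuming that a level promoter keeps knockdown at 88%. In this host, however, silencing tends to wear off with culture age even under such promoters. Schizochytrium lacks an RNA-dependent RNA polymerase (RdRP) to amplify the signal, which is a plausible but unproven explanation.

Plan around 68–73% at 96 h. An added RdRP improves late knockdown by around 20%, and treating that as the amount lost gives 88 − 20 = 68% in points, or 88/1.2 ≈ 73% in relative terms. Both miss your goal.

The direction is firmer than the amount, so allow for a drop of anywhere from 5 to 35 points as a matter of judgement. That spans 53–83% and straddles your threshold, which makes a late measurement necessary. Sample all three transformants and the parent at 24, 60 and 96 h, and calculate K = 1 − R_shRNA/R_parent from normalised transcript levels at matching times.

If you fall short, run the same construct with and without a fission yeast RdRP for the full fermentation, and choose on production-phase knockdown.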